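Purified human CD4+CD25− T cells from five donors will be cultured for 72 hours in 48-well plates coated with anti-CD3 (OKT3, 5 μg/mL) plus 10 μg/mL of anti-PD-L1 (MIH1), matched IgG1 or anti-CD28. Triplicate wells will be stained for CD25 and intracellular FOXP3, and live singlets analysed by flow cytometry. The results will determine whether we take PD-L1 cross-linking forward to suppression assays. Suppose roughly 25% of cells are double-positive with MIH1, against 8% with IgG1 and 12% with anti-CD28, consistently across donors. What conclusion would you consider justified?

I'll start at the plastic, where MIH1 could compete with OKT3 and weaken receptor stimulation, which can favour FOXP3 expression. But the matched IgG1 is present at the same concentration and should compete similarly, as should anti-CD28. MIH1 would have to adsorb very differently from both to explain a threefold increase, which I think is unlikely.

Next I follow the cells into the live gate. The percentage could rise because other cells die, or because a few FOXP3-positive cells left after CD25 depletion expand. Getting from 8% to 25% by loss alone would require about three quarters of the other cells to disappear, which should be obvious in viability and cell yields. Seventy-two hours also allows few divisions for a small contaminating population. New expression seems the likelier source.

Then I ask what the counted cells have become. Human conventional T cells transiently express both CD25 and FOXP3 on activation, so these markers cannot establish regulatory identity. The lower value with anti-CD28 argues somewhat against simple extra costimulation, but only a functional test can settle it, and that is the proposed next step.

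I would conclude that immobilised anti-PD-L1, together with CD3 stimulation, reproducibly raises the frequency of CD25+FOXP3+ cells, about threefold over isotype and twofold over anti-CD28. That justifies going forward to suppression assays, comparing equal numbers of viable CD25-high cells from each condition. I would hold off calling them regulatory T cells until they suppress.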